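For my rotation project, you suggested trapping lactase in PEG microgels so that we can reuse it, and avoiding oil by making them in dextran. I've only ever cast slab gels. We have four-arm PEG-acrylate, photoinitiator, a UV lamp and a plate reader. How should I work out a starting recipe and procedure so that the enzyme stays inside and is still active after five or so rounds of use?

I'd tether the lactase to the gel, because simple trapping has a catch: proteins often prefer the dextran phase and can leave before curing. Try this at 1 mL scale.

- React Aspergillus oryzae lactase with a 20-fold molar excess of acrylate-PEG-NHS for two hours in pH 7.5 phosphate, then desalt. Avoid Tris, and check that activity survives.
- Mix 6% w/v PEG-acrylate (10 to 20 kDa), 15% dextran (40 to 70 kDa), 0.5 mg/mL enzyme and 0.1% initiator, ideally LAP. Add dextran if it doesn't turn cloudy.
- Flush with nitrogen, since oxygen inhibits curing, vortex for 30 seconds and immediately cure at 365 nm and about 10 mW/cm² for five minutes.
- Dilute fivefold, spin at 3,000 g for five minutes and wash four times, saving the washes.

For each round, shake the beads with 5 mM ONPG at pH 4.5 for ten minutes (pH 6.5 for yeast lactase). Spin, add sodium carbonate to the removed supernatant only, and read at 420 nm. Run untethered enzyme and empty beads alongside.

Activity in the washes means escape, so increase the linker. Low activity everywhere suggests curing damage, so shorten the exposure. Weigh the pellet each round, since lost beads mimic lost activity. If you can't get the linker, cast a 15 to 20% slab containing enzyme and push it through a sieve.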